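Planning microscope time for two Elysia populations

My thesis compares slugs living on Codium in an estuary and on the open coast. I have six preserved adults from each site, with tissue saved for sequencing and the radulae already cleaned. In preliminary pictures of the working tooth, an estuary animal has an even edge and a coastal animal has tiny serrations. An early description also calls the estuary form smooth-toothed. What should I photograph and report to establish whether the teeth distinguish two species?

Best answer: Budget for whole radulae. Smooth and denticulate teeth can occur in the same animal, and an old descending tooth can show denticles when the working tooth shows none. Your two pictures could therefore come from identical populations. Adding a few unused neighbours would still leave most teeth unseen.

1. Mount each radula sideways, exposing the cutting edges of both limbs. On an overview image, number the teeth in both directions from the active tooth.

2. Take SEM close-ups of the entire edge of every accessible, fully formed tooth, covering the ascending limb, the active tooth and all of the descending limb. This matters most, so keep going when the early images agree. Light microscopy tends to make fine denticulation look smooth.

3. Assign each position a score of denticulate, smooth or unscorable, and note damage. Tilt the stage before settling on smooth. Anything hidden, dirty or broken is unscorable.

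4. Report denticulate teeth out of scorable teeth separately for each animal and limb. Clear denticles anywhere establish that the individual produces them.

5. Describe mixed animals as "smooth or finely denticulate within one radula", and illustrate both states with their positions. Keep "smooth" for animals lacking denticles in both limbs, stating coverage and resolution.

6. Compare your adults before suggesting a cause. Consistently denticulate unused teeth and smooth used teeth would support wear. Feeding cannot account for smooth, fully formed unused teeth. If the states are scattered, say so and leave the explanation open.

7. If individuals vary internally, don't split the populations on this character alone. Compare tooth tip shape, pericardium, dorsal sinuses, reproductive anatomy and your sequences. Treat the early description as unconfirmed if it relied on light microscopy or one tooth.

Evidence on mixed radulae is sparse. Their frequency and cause are unknown, as is the reliability of unused teeth alone. Your tooth-by-tooth table will show what holds in your material.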